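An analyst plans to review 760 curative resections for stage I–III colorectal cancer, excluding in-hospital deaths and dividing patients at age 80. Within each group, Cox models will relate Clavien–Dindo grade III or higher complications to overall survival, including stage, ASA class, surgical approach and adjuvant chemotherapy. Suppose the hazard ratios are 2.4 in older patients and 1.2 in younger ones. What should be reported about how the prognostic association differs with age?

Your older patients may be less fit, have different tumours and receive less chemotherapy. However, each hazard ratio compares patients within one age group, adjusted for stage, ASA class, approach and chemotherapy, so differences between groups do not themselves create the contrast. Residual frailty could contribute, but to explain a doubling it would have to be strongly linked to both complications and death, mainly in older patients. Even then, complications would remain prognostic.

Following patients from surgery to the final estimate, you first lose the in-hospital deaths, probably disproportionately older patients with complications. That would tend to understate the contrast. Adjusting for chemotherapy then removes any harm acting through missed treatment, probably more in younger patients. With only some patients eligible and a moderate treatment benefit, that is unlikely to explain a twofold gap.

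Report that, among patients surviving to discharge, major complications showed a stronger adjusted association with all-cause mortality in the older group (hazard ratio 2.4 versus 1.2). Give the ratio of 2.0 with its confidence interval from an age-by-complication interaction, since that determines how firmly you can state the difference. Describe it as prognostic, without claiming causation, more cancer deaths or no risk in younger patients.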